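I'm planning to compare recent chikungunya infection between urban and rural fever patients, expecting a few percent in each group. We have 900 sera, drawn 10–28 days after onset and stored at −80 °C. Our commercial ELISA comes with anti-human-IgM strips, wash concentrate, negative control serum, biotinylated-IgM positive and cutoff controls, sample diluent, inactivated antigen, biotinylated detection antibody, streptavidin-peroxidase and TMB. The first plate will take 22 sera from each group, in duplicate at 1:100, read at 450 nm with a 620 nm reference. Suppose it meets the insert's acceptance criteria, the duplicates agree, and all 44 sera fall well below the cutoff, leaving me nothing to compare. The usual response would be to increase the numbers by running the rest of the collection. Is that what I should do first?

Zero out of 44 could easily be chance. If I assume 3% prevalence, I expect only 1.3 positives and would see none about a quarter of the time. More sera would fix that, provided the assay can detect a real positive.

Could the antibody be missing before it reaches the plate? Chikungunya IgM is normally well established by days 10 to 28 and keeps well at −80 °C, so neither timing nor storage worries me. A 1:100 dilution is typical. In the well, the strips capture a sample of all the patient's IgM, and passing controls show that capture works.

Next, any chikungunya-specific IgM must hold the inactivated antigen, and that antigen must hold the biotinylated detection antibody. If either reagent has degraded, been misdiluted or been left out, no biotin remains after washing and a positive patient looks negative. Would my controls catch that? The positive and cutoff controls are IgM that already carries biotin, so they bind the strip and recruit streptavidin-peroxidase without needing either reagent. The negative serum would be blank regardless. From there on, the controls do vouch for the peroxidase, TMB and reader.

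So a plate with dead antigen could meet every acceptance criterion and give beautifully agreeing, negative duplicates. I have no evidence that this has happened, but my result cannot distinguish it from low prevalence. Running the other 856 sera in duplicate would commit about 20 plates and a thaw of the collection with those two steps still untested, whereas testing them takes a few wells.

I'm confident that I should hold the collection and first run a known chikungunya IgM-positive human serum at 1:100 through the whole procedure, using the same reagent lots. If it is clearly positive, I'll treat the 44 as credible negatives and run the rest. If it stays negative while the kit controls pass, I'll sort out the antigen and detection antibody, then repeat the first plate.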